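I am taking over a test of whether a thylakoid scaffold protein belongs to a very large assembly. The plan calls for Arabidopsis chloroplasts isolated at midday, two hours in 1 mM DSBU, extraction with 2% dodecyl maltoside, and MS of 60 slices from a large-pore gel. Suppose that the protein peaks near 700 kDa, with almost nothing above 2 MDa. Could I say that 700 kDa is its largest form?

I would be setting an upper size limit from whatever comes loose after the sample has been covalently secured. But securing molecules where they sit can change which ones come loose. Those with many close neighbours probably get tied into the bulk, so an extract can favour small species even when large ones are common.

Here the securing is done by DSBU, and the loosening by dodecyl maltoside. In chloroplasts, that combination yields mostly material under 2 MDa. A lone 700 kDa peak is therefore something I could see whether or not a larger form exists, and I might reject the scaffold idea with the evidence still in the pellet. Going milder for fear of having broken the assembly would not help, since these cross-linked organelles mostly withstand digitonin.

To give a larger form a fair chance of appearing, I should keep 1 mM DSBU and extract with 1% SDS, depending on the links for cohesion. That means adding an equal volume of buffered 2% SDS, allowing 20 minutes at room temperature and clearing for two minutes at 20,000 × g. I will load 20 µg chlorophyll equivalents, drop Coomassie entirely and use 0.1% SDS in the cathode buffer. Then I will look for the protein at an apparent 2–9 MDa, checking that it travels with cross-linked partners and leaves that region when DSBU is omitted.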